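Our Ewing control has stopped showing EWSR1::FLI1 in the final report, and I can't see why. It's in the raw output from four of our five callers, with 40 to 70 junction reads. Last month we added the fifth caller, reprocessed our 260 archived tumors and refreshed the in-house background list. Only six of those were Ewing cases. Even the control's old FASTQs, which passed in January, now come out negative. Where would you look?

My best bet is that the refreshed background list now contains EWSR1::FLI1. The old FASTQs failing puts the fault in the analysis, and four callers finding the fusion puts it after calling. If the list counts a pair whenever any caller reports it, false calls from the fifth caller alone could make it look common. Your six Ewing cases out of 260 are only 2.3%, though that would cross a 1% or 2% cutoff, and repeat runs of the control would push it higher.

Search the list for both genes, in either order, by symbol, Ensembl ID and coordinates. Then rerun just the filtering step on the control with January's list. If the fusion returns, split its archived hits by caller. Many non-Ewing hits from one caller would identify the culprit. Rebuild the list counting a patient only when callers agree within a sample, and filter new cases on agreement before frequency. Use normal tissue where possible, or tumors with confirmed drivers excluded, and add a protected list of known pathogenic fusions that frequency alone can never remove. Keep the cutoff comfortably above your commonest driver's prevalence, but don't rely on raising it to fix inflated counts.

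If the old list doesn't rescue it, look at the merged file from before filtering. The fifth caller may use different gene names, partner order or coordinates, causing the merge to drop or split the event. Normalize those and allow about 10 bases of breakpoint tolerance. If the merged record is intact, check whether the voting rule now requires every caller, or treats the fifth caller's missing read count as zero and fails a minimum. Running with the original four callers tests both possibilities. Two of five is a sensible starting rule, or three if noisy callers share errors, with known drivers reviewed even from one.

Failing that, restore January's whole configuration and reapply the changes one at a time, including any annotation update that came with the new caller.

I'd hold negative reports until this is fixed, then refilter everything issued since the update and amend where needed. Check the six archived Ewing cases and your other recurrent drivers, such as SS18::SSX1 or PAX3::FOXO1, since they may have vanished too. For future updates, log the reason each call is removed and require your known positives to pass before release. Also run them with the protected list off, to see what would happen to an unlisted driver.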